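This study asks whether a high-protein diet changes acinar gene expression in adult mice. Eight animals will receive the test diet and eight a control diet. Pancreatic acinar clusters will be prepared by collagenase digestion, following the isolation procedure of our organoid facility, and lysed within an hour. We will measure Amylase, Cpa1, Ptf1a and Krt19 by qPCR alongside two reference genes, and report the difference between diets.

Drug timing becomes a concern when acinar cells have been expanded into duct-like organoids and must regain their identity. In that setting, dexamethasone and picropodophyllin are confined to days 0–4 because they trigger recovery but later impair maturation. These acini are lysed within an hour and never pass through that duct-like state. They need no pulse, and standard relative quantification applies.

We will balance diets across isolation days and check RNA integrity, primer efficiency and reference gene stability. After averaging technical replicates, we will calculate each animal's ΔCt as its target Ct minus the mean Ct of the two references.

Amylase and Cpa1 are the primary outcomes. For each, we will compare ΔCt between diets using Welch's t-test, with the mouse as the experimental unit and Holm correction for the two tests. Fold change will be 2^(mean control ΔCt − mean test diet ΔCt), reported with a 95% confidence interval transformed from the Ct scale. Ptf1a and Krt19 will be summarized descriptively as checks on the identity of the preparations.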